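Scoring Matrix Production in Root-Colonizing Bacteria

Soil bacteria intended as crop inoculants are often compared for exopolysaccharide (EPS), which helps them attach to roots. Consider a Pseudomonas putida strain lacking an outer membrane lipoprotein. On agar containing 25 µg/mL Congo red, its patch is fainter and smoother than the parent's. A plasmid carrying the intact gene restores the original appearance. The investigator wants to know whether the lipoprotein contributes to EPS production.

First establish whether the mutant tolerates the stain. Ordinary Congo red concentrations can suppress cells with damaged envelopes, leaving less growth to color, and the plasmid would correct this as well. Count colonies from serial dilutions with and without dye, then compare each strain's ratio of the two titers. Independently stain with calcofluor white and trypan blue, checking that growth is comparable and that both distinguish the parent from an EPS-negative control in this species. A lowered ratio with normal staining indicates dye sensitivity without detectable EPS loss. How often this occurs across species is unknown.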